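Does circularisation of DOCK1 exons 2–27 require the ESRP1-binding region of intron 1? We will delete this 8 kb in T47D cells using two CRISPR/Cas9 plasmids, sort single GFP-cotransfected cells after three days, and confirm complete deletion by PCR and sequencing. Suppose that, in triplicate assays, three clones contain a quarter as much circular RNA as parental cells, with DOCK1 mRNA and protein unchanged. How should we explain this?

The straightforward explanation is that the deleted region promotes back-splicing of exon 27 to exon 2. Circular RNA falls by about 75% while DOCK1 mRNA and protein stay constant, so the deletion has not simply reduced transcription or wrecked normal splicing. The mRNA need not rise to compensate, since back-splicing usually takes only a small share of a gene's transcripts.

Could editing and cloning instead have produced cells with less ESRP1? Individual clones do differ from their parent population, and with a single clone this would be a serious alternative. Here, three separately derived clones would each have to lose enough ESRP1 to lower the circle by about the same amount. Ordinary clonal variation should scatter the values, and is unlikely to give the same fourfold fall three times. A shared cause is also hard to find. ESRP1 lies on a different chromosome from DOCK1, so the deletion cannot remove its local regulatory sequences, and there is no particular reason for these guides to disable it in every clone. T47D cells also have a stable epithelial character, making it unlikely that sorting would repeatedly select cells that had switched ESRP1 down. An ESRP1 blot on the existing lysates would be easy, but the interpretation need not wait for it.

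What the clones are known to share is the sequence-confirmed loss of a region that binds a splicing regulator, in the intron immediately upstream of the circle's acceptor site. That is much the simplest cause of their common phenotype.

The direct reading therefore holds. The 8 kb region is needed for efficient circularisation of exons 2–27, consistent with ESRP1 promoting back-splicing by binding there, and it is dispensable for normal DOCK1 expression. The remaining quarter shows that some circle can still form without it.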